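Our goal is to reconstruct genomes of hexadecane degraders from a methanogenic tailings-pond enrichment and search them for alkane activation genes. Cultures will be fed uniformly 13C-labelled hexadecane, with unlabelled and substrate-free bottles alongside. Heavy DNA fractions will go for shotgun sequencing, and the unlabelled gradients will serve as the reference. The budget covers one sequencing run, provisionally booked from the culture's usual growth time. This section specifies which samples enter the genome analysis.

Samples will qualify by growth phase. Methanogenic cultures can consume labelled hexadecane many weeks later than unlabelled hexadecane, so harvesting to meet the booking could leave too little heavy DNA for assembly and an unmatched reference. We will check for this unexplained delay in our own culture and lot.

Methane will be recorded at least fortnightly in three or more bottles per treatment and corrected for substrate-free production. Labelled spares and additional months will be budgeted. Only active bottles taken in their treatment's exponential phase will be sequenced, and we will move the booking if the labelled set runs late.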